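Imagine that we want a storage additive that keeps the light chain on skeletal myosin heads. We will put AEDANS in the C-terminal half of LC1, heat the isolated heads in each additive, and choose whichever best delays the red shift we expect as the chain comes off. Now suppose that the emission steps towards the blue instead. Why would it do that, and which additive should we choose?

These heads do step blue when you heat them. You will be tempted to say that the dye has been buried and the chain must still be attached. But the free light chain emits about five nanometres bluer than the bound one, so our expectation of red was wrong from the start.

What causes the step remains unsettled. Chains may be leaving, dye may be getting buried on chains that stay, or both may happen together.

So clear away unreacted dye and take repeat spectra of the labelled chain alone in each additive. Compare them with unheated heads under identical conditions, and then heat the lone chain too. If it is never bluer, release alone won't explain the step, and you look for burial or aggregation. If it is ever bluer, you need independent evidence that release comes at the right moment and is large enough.

With that evidence, choose the additive that delays the step most. Without it, call the step a thermal change near the dye, and choose your additive with a direct binding measurement.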